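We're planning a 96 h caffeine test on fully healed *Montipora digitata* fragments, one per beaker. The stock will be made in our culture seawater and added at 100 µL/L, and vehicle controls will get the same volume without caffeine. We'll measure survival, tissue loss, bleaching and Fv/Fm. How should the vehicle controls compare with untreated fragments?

Cutting injury is the usual concern, but your fragments will have healed. More interesting is that you'll clear a vehicle by the damage it fails to cause, when an agent can act without causing that damage. A DNA-cutting enzyme can likewise leave fission yeast alive, and seem idle, when the cells repair the chromosome end it removed. With your coral, dimethylformamide at this very volume can trigger ejection of digestive filaments, while all four endpoints remain quiet at fifteenfold more.

For a vehicle effect to hide, however, the vehicle must add something. Yours is the water the corals already live in, so the two control groups receive the same exposure. Expect them to match, with perhaps slight paling and a small fall in Fv/Fm in both, and read them in the ordinary way.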